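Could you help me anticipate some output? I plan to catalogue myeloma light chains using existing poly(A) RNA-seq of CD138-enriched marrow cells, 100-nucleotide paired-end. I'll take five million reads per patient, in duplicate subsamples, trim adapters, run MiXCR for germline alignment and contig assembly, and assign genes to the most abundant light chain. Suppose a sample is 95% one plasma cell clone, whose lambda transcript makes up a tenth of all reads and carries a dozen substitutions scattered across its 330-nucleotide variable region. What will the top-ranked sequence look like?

Coverage sets the scale of the problem. A tenth of five million reads is about 500,000 reads from the clonal lambda transcript. At 100 nucleotides each, over a message of roughly 900 nucleotides, that gives an average depth in the tens of thousands. Even if poly(A) selection and partial degradation reduced coverage at the 5′ variable end a hundredfold, hundreds of reads would remain at each position.

The main concern is that assembling short reads against germline references could yield a sequence the cells never made, either by losing mutations or by joining pieces of different light chains. Twelve substitutions in 330 nucleotides amount to about 3.6% divergence, or three to four mismatches per read, which is well within what MiXCR's alignment tolerates. The germline guides placement, but the contig's bases come from the reads, so true substitutions are retained and random sequencing errors are outvoted. A chimeric consensus would require a competing transcript of comparable abundance. The remaining 5% of cells, with any normal plasma cells divided among many rearrangements, are very unlikely to supply one.

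A smaller concern is ambiguity between similar genes. A dozen scattered changes should rarely obscure the V gene, although the exact allele may be uncertain. IGLJ2 and IGLJ3, or IGLC2 and IGLC3, can be difficult to distinguish, but this affects the label without altering the assembled sequence.

The top-ranked sequence should therefore be the clone's real, productive lambda light chain, covering all or nearly all of the variable region, with its own CDR3 junction and the dozen substitutions intact. It should show about 96% identity to its assigned germline and account for the overwhelming majority of light-chain clonotype reads. Both subsamples should return the same sequence, apart from possible small differences in contig length.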